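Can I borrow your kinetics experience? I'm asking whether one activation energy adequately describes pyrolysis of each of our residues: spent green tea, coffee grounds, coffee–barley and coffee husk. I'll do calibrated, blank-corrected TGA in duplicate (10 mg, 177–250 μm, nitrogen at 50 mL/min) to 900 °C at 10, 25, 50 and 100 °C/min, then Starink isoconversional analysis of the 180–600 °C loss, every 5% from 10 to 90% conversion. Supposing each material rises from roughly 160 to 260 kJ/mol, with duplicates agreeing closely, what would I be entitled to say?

I'll start with the size of the signal. A tenfold increase in heating rate shifts a given conversion by roughly 2.3RT²/E. For 160 kJ/mol early on, near 550 K, that is about 35 K, and for 260 kJ/mol later, near 700 K, it is again about 35 K. A constant 160 kJ/mol would give nearly 60 K at the later point, so an artefact would have to remove over 20 K there.

Could thermal lag do that? Heating 10 mg at 100 °C/min takes roughly 25 mW, against heat transfer of perhaps 10 mW/K. That gives a few kelvin of lag, perhaps 5–10 K with the pan and reaction heat. Particles this small equilibrate in under a second, while decomposition takes minutes, and a few millilitres of vapour are readily cleared by the purge. Lag could lower the energies by roughly 10–20%, but it widens the spacing throughout, so I can't get your rise from it. Refitting without the fastest run would show its size.

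I also wonder about the choice of method, since each handles the temperature integral differently. But E/RT is around 35–45, where Starink's approximation error is well under 1%. Integral methods do smooth a changing energy, so Friedman analysis might give higher values or a sharper rise, but a truly constant energy would come out flat with either. I'd trust the 90% point least, because small mass offsets on the shallow char tail become sizeable temperature errors.

So, given a rise that builds across several conversions, you would be entitled to say that one activation energy does not adequately describe any of the four residues over this range and under these conditions. I'd report apparent activation energies rising from about 160 to 260 kJ/mol, consistent with overlapping decomposition and charring reactions, without assigning particular values to individual components.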